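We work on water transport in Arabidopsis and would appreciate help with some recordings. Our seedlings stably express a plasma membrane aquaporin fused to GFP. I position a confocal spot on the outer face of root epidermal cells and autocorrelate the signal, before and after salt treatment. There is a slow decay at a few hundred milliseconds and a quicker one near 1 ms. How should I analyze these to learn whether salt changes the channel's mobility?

The standard fit pairs membrane diffusion with blinking, but it assumes that all the light comes from the surface. Your focus is micrometers deep and includes cytoplasm. Aquaporin moving there on internal membranes could generate the quick decay without any loose GFP, so internalization might masquerade as extra blinking.

The evidence for this comes from adrenergic receptors in cultured cells, so test it in your roots. Most importantly, open the pinhole to twice its diameter at unchanged laser power. A diffusive decay should move to longer lags. If yours does not, retain the photophysical reading. Also nudge the focus into the cytoplasm, avoiding the vacuole. An internal pool should gain amplitude without changing its diffusion coefficient.

If those checks indicate diffusion, use

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τm) + f/((1 + τ/τi)·√(1 + τ/(s²·τi)))] + G∞.

Here τm and τi are the membrane and intracellular diffusion times, f is the intracellular amplitude share, N is apparent particle number, and G∞ is the baseline. For the dark fraction T, seed τT at 5–10 µs and hold it well under τi. Calibrate the axial-to-lateral ratio s and lateral radius w₀.

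Compare w₀²/(4τm) before and after salt, and report changes in f separately.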